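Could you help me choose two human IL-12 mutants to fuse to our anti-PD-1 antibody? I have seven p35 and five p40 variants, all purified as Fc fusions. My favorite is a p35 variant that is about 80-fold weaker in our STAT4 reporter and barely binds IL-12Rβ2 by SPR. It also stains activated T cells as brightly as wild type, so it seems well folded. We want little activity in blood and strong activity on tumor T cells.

The bright staining counts against your favorite. Its intact p40 probably still captures cells through IL-12Rβ1, so a PD-1 anchor would add little. Antibodies can replace lost attachment, which makes your p40 variants the better starting point.

1. Titrate all twelve Fc fusions and wild type, from about 10 pM to 1 µM, on cells carrying both receptor chains. Detect Fc by flow cytometry, subtract staining of receptor-negative cells, and confirm on activated T cells.
2. Pick two that have largely lost cell binding but still signal at high concentrations. This choice matters most.
3. Fuse each to anti-PD-1 and to an irrelevant antibody. On PD-1-positive reporters, calculate rescue as the control EC50 divided by the targeted EC50.
4. Check that rescue vanishes without PD-1 and shrinks as you add free blocking antibody.

The evidence behind this advice covers very few designs, and the mechanism is inferred. If you can spare two more constructs, put your favorite through step 3 as well. I would expect a ratio near one.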